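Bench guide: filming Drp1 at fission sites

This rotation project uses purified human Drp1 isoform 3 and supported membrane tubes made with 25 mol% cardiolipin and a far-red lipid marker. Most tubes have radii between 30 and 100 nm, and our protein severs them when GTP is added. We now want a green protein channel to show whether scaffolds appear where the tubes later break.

1. Try monomeric EGFP fusions (either end impairs Drp1) or BODIPY-FL iodoacetamide (aggregation is possible), because standard Alexa 488 maleimide labeling essentially abolishes lipid stimulation.
2. Test each probe alone, since unlabeled protein conceals defects and labs' results conflict.
3. Alongside wild type, divide GTPase rates with cardiolipin liposomes by rates without. Reject ratios near one, which mean no stimulation.
4. Incubate with tubes for ten minutes and wash to verify binding.
5. Image only passing probes. C-terminal fusion and unlabeled Drp1, each at 0.5 µM, is one working combination.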